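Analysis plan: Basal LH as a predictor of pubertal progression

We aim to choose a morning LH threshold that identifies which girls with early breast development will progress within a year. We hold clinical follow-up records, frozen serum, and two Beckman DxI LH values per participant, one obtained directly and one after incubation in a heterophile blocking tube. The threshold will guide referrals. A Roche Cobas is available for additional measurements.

The threshold will be derived from untreated values. Treated values might seem cleaner, but the tubes can spuriously elevate DxI LH. We anticipate little movement in most girls and 2- to 40-fold increases in a substantial minority, enough to make prepubertal concentrations look pubertal. No single correction factor can undo so uneven an error.

Before modeling, we will complete these checks.

1. We will assay both preparations on the Cobas, and run several interference-free controls both ways on both instruments. Existing evidence is narrow, so we will estimate the artifact's frequency ourselves.
2. We will display treated/untreated ratios on a log scale, reporting the median, extremes, and shares doubled or halved. A nonsignificant Wilcoxon signed-rank test will not count as evidence of interchangeability.
3. Increases beyond 2.8 times the replicate coefficient of variation that are absent on Cobas will be classed as probable tube artifacts.
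4. Untreated pairs that disagree beyond the usual platform bias will be investigated regardless of their response to blocking.

We will then fit the threshold with and without unresolved specimens.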